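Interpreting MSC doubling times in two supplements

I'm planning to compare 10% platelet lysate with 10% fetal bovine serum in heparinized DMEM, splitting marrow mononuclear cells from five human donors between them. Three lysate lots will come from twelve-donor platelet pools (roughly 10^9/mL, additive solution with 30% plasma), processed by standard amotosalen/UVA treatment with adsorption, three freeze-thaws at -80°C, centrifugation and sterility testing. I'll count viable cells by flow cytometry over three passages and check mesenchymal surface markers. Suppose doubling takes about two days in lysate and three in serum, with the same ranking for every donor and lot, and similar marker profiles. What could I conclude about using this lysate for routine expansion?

Let's begin with what the cytometer counts, which is events of the right scatter that exclude a viability dye. Lysate contains platelet fragments and can form fibrin particles, and these could score as viable. If there were no growth advantage, how many would we need? Over six days, a two-day doubling gives eightfold expansion and a three-day doubling gives fourfold, so half the lysate events would have to be false. Platelet debris is far smaller than an MSC, heparin limits clotting, and we wash the monolayer before harvest. With ordinary gating, that error is implausible.

Could we be counting real cells of the wrong kind? Marrow mononuclear cells include adherent monocytes, but these dwindle with passage, and enough to explain a twofold gap would show up in the marker profiles. We should calculate doubling from known numbers of replated adherent cells, since very few of the starting mononuclear cells are MSCs.

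We might also ask whether heparin holds back the serum arm. High concentrations can slow MSC growth, but both arms receive it, and three days is an ordinary doubling time in serum. At usual culture doses it is unlikely to explain the gap. The same ranking across five donors and three lots is what we would expect from a real supplement effect.

So we can conclude that this amotosalen/UVA-treated lysate supports faster expansion than the serum tested, with about 50% more doublings per day over three passages and a similar surface phenotype. That is a sound basis for using it in routine expansion over this range. We have not measured whether the treatment costs any activity relative to untreated lysate, and if the cells are needed for differentiation or immunomodulation, we would check that function separately.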